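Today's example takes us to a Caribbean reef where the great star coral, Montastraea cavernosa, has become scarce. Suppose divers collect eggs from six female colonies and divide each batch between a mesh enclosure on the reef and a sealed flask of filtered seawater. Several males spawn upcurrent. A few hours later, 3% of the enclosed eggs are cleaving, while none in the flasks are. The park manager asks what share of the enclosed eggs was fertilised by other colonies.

Numbers like these arise when sperm leaves a colony, thins out in the current, and passes through the mesh in quantities sufficient to reach only a few eggs. Cleavage tells us that an egg has begun developing. To say whose sperm was responsible, we have to list the possible sources.

For many corals, that list includes the mother. A hermaphrodite packs sperm and eggs into one bundle, and both end up in your enclosure. If it can self, a few percent fertilisation might be entirely its own doing. Even a blank flask would not clear it, partly because selfing may start after you have counted. You would need the offspring's genotypes.

Now look at who supplied our eggs. They were females, in a coral whose colonies are male or female. They released no sperm, so any sperm that reached those eggs came from another colony. We can use the standard calculation.

First, work out the cleaving proportion in each enclosure. Six embryos among two hundred eggs, for instance, makes 3%.

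Second, do the same for the matching flask. It tells you about anything that started development independently of the deployment, such as sperm picked up during collection, and about damaged eggs mistaken for embryos.

Third, subtract flask from enclosure for each female. Here you are subtracting zero.

Fourth, average the six differences and calculate an interval from the variation among females. Your replicates are the six colonies, however many eggs you counted.

Finally, record the distances to the males, their spawning times, the current and the length of exposure, because your estimate belongs to those conditions and another night may differ.

So tell the manager that other colonies fertilised about 3% of the enclosed eggs that night. The counts and controls are enough to answer the question.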